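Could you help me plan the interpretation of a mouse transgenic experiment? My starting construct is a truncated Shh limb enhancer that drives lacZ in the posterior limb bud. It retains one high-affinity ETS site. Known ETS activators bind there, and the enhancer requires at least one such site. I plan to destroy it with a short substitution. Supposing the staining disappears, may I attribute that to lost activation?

Yes. Extra care is needed when silence after substitution is the only evidence that a site supplies necessary activation. Elsewhere in this enhancer, substitutions can abolish reporter expression even though truncating past them leaves activity, most likely because the altered region interferes with what remains. A site like that calls for a regional deletion, followed by inversions and neighboring mutations if the outcomes conflict.

Your site has independent support. Its activators are known, the enhancer needs at least one high-affinity site for them, and you are removing the last. Silence is the expected consequence of taking that input away.

Choose a substitution that disrupts the ETS core, preserves spacing and creates no obvious new motif. Compare it with the unmutated truncated enhancer, using the same promoter, embryonic stage and staining time. Genotype the embryos and score several independent integrations, so that an unstained limb is meaningful.

If the parent stains and the mutant does not, report loss of ETS activation in this reporter and proceed without additional rearrangements.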